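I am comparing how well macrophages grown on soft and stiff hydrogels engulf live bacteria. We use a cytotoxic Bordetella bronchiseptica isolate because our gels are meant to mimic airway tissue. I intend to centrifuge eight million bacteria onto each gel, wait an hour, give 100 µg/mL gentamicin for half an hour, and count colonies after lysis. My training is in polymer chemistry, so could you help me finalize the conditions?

Raise the gentamicin to about 1 mg/mL. Bacteria recovered from inside cells may total only 800 per gel, so even rare external survivors could turn your experiment into a comparison of gel stickiness. That dose is provisional. On both gel types without macrophages, test the complete inoculum against 0.25–2 mg/mL for 30 minutes, wash off the drug, and plate all the bacteria, including those on the gel. Adopt the lowest concentration that reliably prevents any colonies. Skip centrifuging too, because it hastens membrane damage, letting antibiotic reach the bacteria you want to count.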